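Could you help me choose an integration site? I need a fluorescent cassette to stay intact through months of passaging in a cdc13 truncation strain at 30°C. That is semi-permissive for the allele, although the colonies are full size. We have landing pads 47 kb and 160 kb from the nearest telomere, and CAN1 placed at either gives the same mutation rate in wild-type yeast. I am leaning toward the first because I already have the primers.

Use the 160 kb pad. Despite full-size colonies, occasional cells can carry hypermutable single-stranded DNA reaching past 70 kb. Expect roughly quadruple the mutation rate at 47 kb, and no excess beyond about 90 kb. Your wild-type measurements cannot reveal this.

That range is known from just one allele and arm, so test both pads in your mutant, with native CAN1 deleted. Grow at least twelve cultures each at 30°C, select at 23°C, and compare median rates and 95% confidence intervals against wild type before you begin passaging.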